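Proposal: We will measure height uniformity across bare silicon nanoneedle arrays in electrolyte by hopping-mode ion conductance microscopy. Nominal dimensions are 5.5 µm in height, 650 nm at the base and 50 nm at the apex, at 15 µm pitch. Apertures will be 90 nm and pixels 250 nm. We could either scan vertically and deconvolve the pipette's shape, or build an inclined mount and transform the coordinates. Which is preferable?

Review: Deconvolution presumes that the object has left a distorted mark in the data. Where a probe records only surfaces that push its signal past a set level, those lying nearly parallel to its motion may leave none, and calculation cannot restore them.

Your flanks are about 3° from vertical, and the apex is a fifth of the pixel spacing. The pipette would probably pass them with little loss of current and stop near the base. You would be correcting widths while missing up to 5.5 µm of height, and occasional hits might suggest a very uneven etch.

I recommend the mount, as these needles are more likely to vanish than to broaden under an upright pipette. Specify a pipette and hopping axis 33° above the substrate, with hops exceeding 10.1 µm. From the raw coordinates, calculate height as w sin 33° + u cos 33°, where w points back along the pipette and u is perpendicular and upward. The supporting evidence is slight, so include validation against electron microscopy, and measure noise on a calibration grid at that angle.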